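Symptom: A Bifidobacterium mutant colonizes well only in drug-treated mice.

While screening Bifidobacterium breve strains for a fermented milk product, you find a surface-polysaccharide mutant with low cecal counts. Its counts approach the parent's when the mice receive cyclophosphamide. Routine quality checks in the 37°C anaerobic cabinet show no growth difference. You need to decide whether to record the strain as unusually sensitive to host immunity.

The cabinet is nearly a degree cooler than an active mouse at night. A mutant can pass at 37°C and fail at 38°C, and cyclophosphamide may rescue it simply by cooling the host about 1°C.

Before labeling the strain, measure its growth rate relative to the parent's at each degree from 36 to 39°C. Take round-the-clock core readings with and without drug. If relative growth suffers at untreated temperatures, warm dosed mice to control values; lost rescue implicates cooling. This mechanism is extrapolated from scant fungal evidence, so also consider mucosal damage and altered microbiota.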